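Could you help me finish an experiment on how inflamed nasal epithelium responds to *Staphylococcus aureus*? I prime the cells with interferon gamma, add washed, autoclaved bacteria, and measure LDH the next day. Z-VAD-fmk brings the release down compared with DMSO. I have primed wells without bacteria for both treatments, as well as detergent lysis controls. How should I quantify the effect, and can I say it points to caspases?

Your signal arises when cells lose membrane integrity and leak LDH, and the drug lowers it by inhibiting something active in the well. With live *S. aureus* in the cytosol, that could be staphopain A, a bacterial protease that promotes apoptosis-like death and is also inhibited by Z-VAD-fmk. Your bacteria are washed and autoclaved, so they supply no active staphopain and cannot make more. The usual reading applies, and you need no bacterial mutants or enzyme titrations.

Subtract the matching bacteria-free value from each treatment, then calculate protection as 1 − (drug LDH / DMSO LDH). Do this separately for each independent experiment and report the mean with a confidence interval. Use the detergent wells to express how much of the culture lysed.

You can say that the result supports caspase involvement, with the ordinary caveat that the compound also affects host cathepsins and calpains. To make the claim firmer, look for caspase activation before membrane rupture and check that knocking out the relevant caspase protects too.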